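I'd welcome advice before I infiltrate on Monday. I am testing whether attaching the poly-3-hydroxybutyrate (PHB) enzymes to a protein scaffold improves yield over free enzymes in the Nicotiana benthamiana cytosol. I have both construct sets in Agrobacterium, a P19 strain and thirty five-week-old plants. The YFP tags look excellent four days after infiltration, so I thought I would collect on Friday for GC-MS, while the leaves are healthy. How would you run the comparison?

A Friday harvest could tell you that neither design works, even if both do. Cytosolic PHB accumulates slowly and may be undetectable while YFP is at its best, and two blanks cannot reveal a scaffold effect.

Assign ten plants each to scaffolded enzymes, free enzymes and a pathway-free control. Combine each strain equally with P19 at matching OD600, and outline the infiltrated zones. Five days later, treat those same zones again with freshly grown, identical mixtures. Collect about 100 mg per plant on day 13, scoring any injury as you go. Before comparing yields, make sure the free-enzyme reference is above both the control and your quantification limit.

Don't discard samples because their final immunoblot is empty, as polymer can outlast the enzymes. If the scaffold wins, remember that it may have stabilised the proteins without improving catalysis.

The best harvest day is not established, and neither is the benefit of the second dose alone. Retain both the dose and the wait until a pilot shows you can measure polymer without them.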